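How do you know that something is in a cell, and not merely on it? Researchers measuring bacteriophage uptake burst cells and count the phage that emerge, but any left clinging to the surface swell the total. An instrument that can't distinguish adjoining places will award one of them the contents of both.

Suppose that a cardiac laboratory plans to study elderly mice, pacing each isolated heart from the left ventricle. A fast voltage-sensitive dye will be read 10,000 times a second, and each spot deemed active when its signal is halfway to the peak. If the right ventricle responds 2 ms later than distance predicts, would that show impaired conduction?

Here too, adjoining places share one reading. The mouse's right ventricular wall is so thin that the septum, the partition behind it, probably contributes light, just as surface phage contribute counts. With this pacing, the signal often rises sharply and then drifts higher, putting its halfway point about 2 ms late. The supposed impairment could be nothing more.

Phage can be stripped away, but this extra signal has to be handled in analysis. The laboratory should inspect each rise for two phases, and retime all sites at the peak derivative, the steepest moment of the first rise. That roughly halves the error. Because a leftover millisecond can still be artifact, a claim of impaired conduction at those sites needs confirmation with electrodes.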